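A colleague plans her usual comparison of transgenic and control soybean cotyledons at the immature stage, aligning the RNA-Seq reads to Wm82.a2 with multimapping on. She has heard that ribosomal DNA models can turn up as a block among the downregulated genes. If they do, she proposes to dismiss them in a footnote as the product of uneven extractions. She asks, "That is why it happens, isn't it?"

She is right to expect the block, but her footnote claims more than is known. These models pass standard filters, run almost wholly in one direction, and can reach a quarter to a third of the lower hits. Probably one difference in rRNA content is being counted many times over. That difference could arise in extraction, or the plants could really differ in rRNA production or processing.

Separate counting is correct in either case. She should identify the models by similarity to nuclear and organellar rRNA, review uncertain matches, keep ribosomal protein genes in their own group, and state each direction's total with and without rDNA.

To pursue the cause, she should plot each library's rRNA-matching reads as a proportion of all its reads, counting each once, by genotype and extraction batch. If the proportion follows batches within a genotype, her footnote can point to handling. If it follows genotype, she should assay fresh, side-by-side extractions without poly(A) selection or rRNA depletion before writing down a cause.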